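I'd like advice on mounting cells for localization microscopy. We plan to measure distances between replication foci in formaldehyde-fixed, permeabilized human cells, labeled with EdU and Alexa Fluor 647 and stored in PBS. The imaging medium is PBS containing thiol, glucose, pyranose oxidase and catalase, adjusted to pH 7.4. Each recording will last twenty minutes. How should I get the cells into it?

Changing the medium just before measuring distances is worth a thought, because fixed specimens can still deform when their environment shifts sharply. The case to remember is a sudden drop to about pH 3.6, used to make DNA dyes flash. For unknown reasons, it takes roughly 40% off the volume of fixed nuclei in ten minutes, so that method calls for acidifying over hours with glucose oxidase.

That problem requires acidification, however. Your cells start in neutral PBS and finish at pH 7.4, and pyranose oxidase removes oxygen without acidifying the medium. Use an ordinary direct exchange. Draw off the storage PBS, add fresh imaging medium before the cells can dry, and seal the chamber. Then focus and record, and report the distances as measured.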